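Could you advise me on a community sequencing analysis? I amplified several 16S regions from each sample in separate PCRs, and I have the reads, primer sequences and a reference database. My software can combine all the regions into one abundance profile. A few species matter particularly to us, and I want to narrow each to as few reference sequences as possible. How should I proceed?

Reconstruct the whole community from each region alone as well as jointly, with identical settings. Combining helps on average, but the model fits read counts and expects a reference to contribute equally wherever it amplifies. Regional PCR bias and sequencing errors can therefore pull in extra references, leaving a substantial minority of species better resolved by one region. Evidence on how often is limited, so check each of yours.

1. In every run, collect all groups of indistinguishable references assigned to the species.
2. Split each group's frequency equally among its members, and normalize within the species to get proportions p.
3. Calculate ambiguity = exp(−Σ p ln p), the effective number of candidates.
4. Report every run's value, and provisionally adopt the candidates from the lowest.

Where the joint run loses, look for uneven regional counts and added references that amplify in only one region. Picking the narrowest run is not a validated rule, so check its candidates against the other regions' reads and, ideally, an isolate's full-length Sanger sequence.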